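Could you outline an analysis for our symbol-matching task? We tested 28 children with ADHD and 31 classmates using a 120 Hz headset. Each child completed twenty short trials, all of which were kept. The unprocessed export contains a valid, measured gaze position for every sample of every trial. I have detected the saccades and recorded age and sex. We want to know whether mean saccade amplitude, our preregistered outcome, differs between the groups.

An ordinary regression will answer this.

Headset comparisons become difficult when one group loses more samples than the other. Gaps can shorten, divide or delete saccades, so a restless group may seem to move its eyes differently just because it was tracked less well. In that case, percent invalid samples belongs in the model, even if the losses are small. Your unprocessed data, however, have a valid measurement at every sample, with no trials discarded. There are no gaps to damage the saccades, and a loss covariate would be a column of zeros with no estimable slope.

Here is the plan.

1. Confirm that the same detection settings and trial boundaries were used for all 59 children, so that amplitude means the same thing in both groups.
2. Average saccade amplitude within each child. Children are your independent units, and treating every saccade as independent would overstate your precision.
3. Plot these means by group and against age to see their spread and any unusual values.
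4. Fit `mean_amplitude ~ group + age + sex`, with the classmates as the reference group. One row per child needs no participant random intercept.
5. Inspect the residuals for curvature, unequal spread and influential children. If the spread differs markedly, use heteroscedasticity-robust standard errors and note any departure from your preregistration.
6. Report each group's mean and standard deviation, followed by the group coefficient in degrees, its 95% confidence interval and its p value.
7. State in the methods that neither group had invalid samples during the trials.

Read the coefficient as the difference in average amplitude on this task between children of the same age and sex. If its interval excludes zero, report a group difference. Otherwise, describe the range of differences that remains compatible with your data.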